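A low calcium reading on an abdominal dual-energy CT scan seems to mean that little calcium is present. Yet software designed for iodine can produce that reading by applying iodine's body-size correction, which is more than calcium needs. A procedure tuned to one substance imposes its properties on the next, until it is recalibrated.

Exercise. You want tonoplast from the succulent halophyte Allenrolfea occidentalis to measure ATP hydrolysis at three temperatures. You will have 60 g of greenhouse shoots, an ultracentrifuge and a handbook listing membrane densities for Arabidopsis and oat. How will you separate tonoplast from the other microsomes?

Solution. The available reference values all describe other subjects, so any design based on them presumes a resemblance. The handbook's plants are the iodine here, and Allenrolfea is the calcium. Should its tonoplast be denser, the customary collection above 22% sucrose would give a low yield, easily misread as scarce enzyme.

Some tonoplast is too heavy for that cut. Salicornia bigelovii shoot tonoplast lies at an estimated 1.11–1.13 g/mL, and whether Allenrolfea is similar needs measuring. Load microsomes onto continuous 20–45% (w/w) sucrose and spin cold at 100,000 × g for about 14 hours. Read twelve fractions on a refractometer, and assay bafilomycin-sensitive ATPase for tonoplast, vanadate-sensitive ATPase for plasma membrane, and chlorophyll. Then harvest between layers slightly lighter and slightly denser than the tonoplast peak.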